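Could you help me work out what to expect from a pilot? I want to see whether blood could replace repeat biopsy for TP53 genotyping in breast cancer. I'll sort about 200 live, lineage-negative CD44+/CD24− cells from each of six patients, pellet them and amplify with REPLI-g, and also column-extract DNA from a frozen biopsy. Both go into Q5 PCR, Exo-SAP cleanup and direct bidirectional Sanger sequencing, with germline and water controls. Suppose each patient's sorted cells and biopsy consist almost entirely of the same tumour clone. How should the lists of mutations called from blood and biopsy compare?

The main difference between your two arms is that only the blood DNA passes through whole-genome amplification. Its copying errors won't cancel against the biopsy, and neither unamplified germline DNA nor water would reveal them, so they could in principle pass for blood-only mutations.

To be called by direct Sanger sequencing, though, a variant must make up roughly 15–20% of the molecules at that position. Your 200 cells supply about 400 copies of TP53, or 200 if one allele is lost, each with two template strands. Even an error in the very first copy of one strand would represent only about 0.1–0.3% of the product, and would need around a hundredfold preferential amplification to show. Both phi29 and Q5 proofread, and their rare errors are scattered across positions, so they disappear into the baseline. This would be a real concern with single cells or sequenced clones, but you are reading the consensus of hundreds of unfixed templates.

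Uneven amplification could also hide a real mutation by dropping one allele. That is common with one or a few cells, but the bias largely averages out over 200. You would have to lose nearly all of the pellet to get into trouble, so leave a little liquid behind when aspirating and lyse in the same tube. Heterozygous TP53 SNPs retained in the biopsy will give you a free check on allele balance.

Given that both samples consist almost entirely of the same clone, you should expect the lists to match in each patient, with no extra calls from REPLI-g. Typically there will be one somatic mutation in both samples, or none in either if the clone is TP53 wild type. Peak heights may differ modestly, and the mutation will look homozygous in both where the normal allele has been lost.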